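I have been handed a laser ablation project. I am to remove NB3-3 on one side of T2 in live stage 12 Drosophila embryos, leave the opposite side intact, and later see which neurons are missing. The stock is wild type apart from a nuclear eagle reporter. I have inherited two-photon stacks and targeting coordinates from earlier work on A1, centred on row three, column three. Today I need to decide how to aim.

My first thought is to reuse the coordinates, but they were set where there are only four Eagle-positive precursors. T2 has five per side, and the additional one, proposed to be NB3-4, sits right under those crosshairs. I would kill it and attribute its missing progeny to NB3-3, which lies one place laterally.

The reporter lights up both, so I need a molecular check before I fire. I will image some embryos live, fix them immediately, and stain for the reporter, Msh, Engrailed and Deadpan. Ignoring the two Engrailed-positive neuroblasts should leave three. My target is the one without Msh. The Msh-positive cells medial and anterolateral to it are NB3-4 and NB2-4 respectively. In A1, that medial cell should be absent.

Matching these stains back to the live stacks will tell me whether I can pick the target reliably. I have little evidence on how often all five show up, so I will tally that too. Where I see only four in T2, I will look for merged nuclei and skip the embryo if I remain unsure.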